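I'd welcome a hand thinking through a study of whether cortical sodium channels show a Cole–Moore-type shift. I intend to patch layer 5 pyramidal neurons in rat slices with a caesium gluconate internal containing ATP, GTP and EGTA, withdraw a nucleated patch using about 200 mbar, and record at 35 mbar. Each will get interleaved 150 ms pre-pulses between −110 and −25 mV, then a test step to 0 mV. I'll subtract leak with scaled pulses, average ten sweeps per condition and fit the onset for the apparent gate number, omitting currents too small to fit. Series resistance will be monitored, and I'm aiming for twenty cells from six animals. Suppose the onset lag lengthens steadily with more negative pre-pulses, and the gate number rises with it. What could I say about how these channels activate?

A channel with one closed state opens with the same time course whatever the pre-pulse, and only its amplitude changes. With several closed states, hyperpolarization moves channels further from opening, so the lag lengthens and the fitted exponent rises. Your patches charge in roughly tens of microseconds or less, fast enough to follow this, and filter delay is common to all conditions.

Could pulling the patch create the effect? Excision can shift gating by several millivolts and cause drift. However, each patch is its own control, and interleaving spreads drift across the pre-pulses. A voltage offset would move the relationship along the axis without generating a graded lag, so it leaves the interpretation intact.

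You could say that these channels show a Cole–Moore-type shift over the range with measurable currents. They pass through multiple closed states before opening, and more negative potentials populate the more distant ones. The apparent gate number therefore reflects the starting distribution among those states, and is not a fixed count of physical gates.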